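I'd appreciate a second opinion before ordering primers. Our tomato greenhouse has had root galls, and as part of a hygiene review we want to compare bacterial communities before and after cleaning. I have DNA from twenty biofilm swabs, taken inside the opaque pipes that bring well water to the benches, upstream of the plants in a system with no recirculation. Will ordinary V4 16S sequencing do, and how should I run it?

Yes, ordinary V4 sequencing suits these swabs. My answer would change if you were grinding up the galls themselves, since tomato plastid and mitochondrial genes can then swamp the bacteria. For that job, you would pilot chloroplast-discriminating V5–V7 primers with size selection and add tomato-matched, C3-spacer blockers if host reads stayed high. Your biofilm grew in water that had not yet reached a plant, so it has no meaningful source of tomato DNA.

Extract an unused swab as a blank and amplify it alongside the samples, using one primer pair and the same cycling conditions. Purify the products, index them, and put the before and after samples on the same run. The blank matters especially after cleaning, when biomass may be low.

The same primers give mixed results in different labs, so look over the classified reads to verify that they are overwhelmingly bacterial. Choose a common depth from the rarefaction curves, then test the cleaning effect with weighted UniFrac and PERMANOVA, keeping swabs from the same location paired.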